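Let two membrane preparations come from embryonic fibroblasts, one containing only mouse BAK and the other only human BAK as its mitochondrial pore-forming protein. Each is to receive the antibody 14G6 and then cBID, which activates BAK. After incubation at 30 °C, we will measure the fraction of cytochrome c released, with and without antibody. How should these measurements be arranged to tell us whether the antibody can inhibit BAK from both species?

The customary design pre-incubates both preparations on ice, which confuses an inability to inhibit with a failure to bind under those conditions.

Let R₀ be release without antibody and R be release with it, each corrected by subtracting its cBID-free control. Inhibition is I = 1 − R/R₀. The antibody protects by engaging resting BAK, so I depends on how much has bound before activation. That amount depends on the pre-incubation temperature T, and what we really measure is I(T) = 1 − R(T)/R₀(T).

In fibroblast membranes, I(ice) is high for human BAK and low for mouse BAK, while I(30 °C) is high for mouse BAK, although it cannot be assumed to reach 1. Thus a high human value on ice cannot validate a low mouse value.

The design follows. Pre-incubate matched portions at both temperatures, starting with 0.1 mg/mL antibody for 30 minutes, then add cBID and assay together. Obtain R₀ and the cBID-free controls separately at each temperature, shortening or cooling the warm step if it causes release itself. Judge mouse reactivity from I(30 °C).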